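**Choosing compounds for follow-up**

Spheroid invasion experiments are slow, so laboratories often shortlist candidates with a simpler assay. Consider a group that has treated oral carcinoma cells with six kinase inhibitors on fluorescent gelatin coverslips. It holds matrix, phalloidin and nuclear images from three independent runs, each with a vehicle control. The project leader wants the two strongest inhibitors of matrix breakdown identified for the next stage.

The ranking depends above all on what made the dark areas. Kinase inhibitors can change adhesion or contractility, causing cells to tear a coating that vehicle-treated cells leave in place. Digestion may amount to only a fraction of a percent of the field per cell, so one tear can rival the entire true signal. Automatic thresholding could therefore put the best compound last.

1. Examine the raw matrix channel with phalloidin for every compound before any flattening. This matters most, because settings developed on vehicle images cannot reveal damage caused by treatment.
2. Code the files and classify gaps by written rules. Dots or patches lacking bright rims, often near actin puncta, suggest digestion. Sharp gaps against bright, wrinkled material suggest tearing, particularly near heavy stress fibers. Gaps outside cells need the same scrutiny.
3. Draw around tears and folds, and withhold them from background estimation and the degradation mask. A size cutoff will not do, since digested spots merge.
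4. Set a single threshold from intact coating and unmistakable digestion. For each coverslip, calculate D as digested area divided by nuclei, using the same scorable regions for both.
5. Within each run, calculate percent inhibition as 100 × (1 − D for compound / D for vehicle). Also give the percentage of cells with actin puncta over digested spots, which need not follow D.
6. Tabulate torn area and the share of cells excluded. Rank the compounds with and without exclusion across runs, since exclusion may discard the most responsive cells.
7. List a compound as unquantifiable, and leave it unranked, if its gaps cannot be classified.

These rules rest on qualitative observation and have not been validated. Before committing to a doubtful candidate, repeat it with the metalloprotease inhibitor GM6001, under which digestion should mostly vanish and tears remain. Where damage is widespread, try a shorter incubation or stronger crosslinking for the whole panel.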